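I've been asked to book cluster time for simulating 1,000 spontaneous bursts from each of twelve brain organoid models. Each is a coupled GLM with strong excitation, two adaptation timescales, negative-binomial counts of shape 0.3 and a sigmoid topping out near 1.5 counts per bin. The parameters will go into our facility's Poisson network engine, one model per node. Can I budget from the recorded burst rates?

That budget assumes that a self-driven process keeps its timing when its noise is exchanged. But a process pressed against its maximum feels fluctuations unevenly. It can hardly be pushed higher, yet it can fall, so its stay at the top may depend on how often deep dips arrive.

For these models a dip means consecutive empty bins. At the ceiling, about 58% of bins should be empty, and the engine would give 22%. I could collect my quota and find that every duration estimate was inflated. Nor could I trust the recorded rate to predict the run time.

I shouldn't simply book extra hours on the theory that less noise means fewer ignitions. In cortical culture fits, the excess noise appears mostly to finish bursts: Poisson with retained parameters bursts frequently and for longer, and sparse bursting comes with a Poisson refit. For organoids this is only a suspicion, so I'll pilot both samplers and compare durations and intervals with the recordings. Multiplying each mean by an independent Gamma(shape 0.3, scale 1/0.3) draw per electrode and bin will make the engine negative binomial. I'll budget from that version's burst rate.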